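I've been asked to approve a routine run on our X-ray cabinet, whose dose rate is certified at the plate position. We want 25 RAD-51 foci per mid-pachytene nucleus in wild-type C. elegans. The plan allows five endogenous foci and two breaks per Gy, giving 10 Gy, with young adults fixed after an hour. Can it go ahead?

Most people would query the delivered dose, but the certificate covers the spot where the worms sit. What bothers me is the multiplier, which was obtained on other material with other readouts. Inherited numbers make a new subject look like the old one. Plant biochemists meet this when they skim vacuole membranes off a light sucrose layer: in the succulent Salicornia, most sink through.

My inherited number comes from mammalian cells and crossover markers, and I suspect it will leave us short. An hour after gamma rays, these nuclei can gain about 0.7 foci per Gy, a third of the forecast, giving roughly 12 at 10 Gy and 25 at 30 Gy. The reason is unknown, other labs' findings vary, and X-rays may differ.

I'll therefore count foci at 0, 10, 20, 30 and 45 Gy first, in six gonads per dose over two replicates, then interpolate and confirm. I won't simply turn the dose far up, since 60 Gy of gamma rays can redistribute foci along chromosomes.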